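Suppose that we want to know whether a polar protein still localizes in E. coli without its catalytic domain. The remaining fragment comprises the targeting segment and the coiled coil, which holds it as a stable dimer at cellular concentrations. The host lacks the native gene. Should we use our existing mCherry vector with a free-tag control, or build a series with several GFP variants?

Recruitment by resident full-length protein is the familiar concern, and the deletion host removes it.

The design does combine a truncation with a label, and a label's own contacts can sometimes make good what was cut away. In particular, mCherry appears to associate weakly with itself, so a fragment deprived of its dimerization domain may be paired artificially and look sufficient for localization.

For that to happen, the fragment must have lost its means of pairing. This one retains its coiled coil and is already a dimer, leaving no missing dimerization for the tag to supply. Comparing monomeric and dimerizing GFPs would test a deficiency that it does not have. Skip the series and use the mCherry vector with its free-tag control, but confirm any foci with one strictly monomeric tag, since a weakly associating label can link existing dimers into clusters.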